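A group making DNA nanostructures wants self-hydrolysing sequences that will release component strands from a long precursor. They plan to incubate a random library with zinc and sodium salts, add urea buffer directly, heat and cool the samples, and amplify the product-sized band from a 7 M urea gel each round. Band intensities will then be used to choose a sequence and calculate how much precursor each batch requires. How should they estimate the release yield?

Most would divide product-band signal by total signal. But salt lets some intact guanine-rich strands fold within minutes of cooling and migrate with product. If a fraction c is cut, and a fraction f of the remainder comigrates, the apparent yield is c + (1 − c)f. Even with c = 0, such strands get amplified and can take over. To minimise f, chelate with EDTA, ethanol-precipitate, dissolve in salt-free urea buffer, heat at 90 °C for five minutes and load immediately. Do this every round, and size batches only from candidates that demonstrably give both fragments.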